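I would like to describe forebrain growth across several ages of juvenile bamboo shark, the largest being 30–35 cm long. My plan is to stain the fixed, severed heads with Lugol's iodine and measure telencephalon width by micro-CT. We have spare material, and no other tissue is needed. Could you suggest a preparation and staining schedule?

Begin by removing both lenses. Left in, they absorb a lot of iodine and can produce artefacts, even though teeth seem the likelier source. This is known only anecdotally, in goldfish and bamboo sharks, but removal is cheap and gives usable brain scans.

Incise each corneal margin, snip the suspensory ligament and lens muscle, and ease the lens out of the eye cup, which stays behind. For any irreplaceable head, decide first by scanning a stained spare with and then immediately without lenses, using the same settings.

Stir your largest heads at room temperature in 300 mL each of 1% iodine and 2% potassium iodide (both w/v) in water. Allow 10 days, replacing it every two days. Scan at each change, especially for smaller heads. The thickest telencephalon lags, while the front of the brain can overstain.

Widths shrink by a tenth to a quarter depending on region, so correct each region separately. Start measuring once edges are sharp, the interior is reasonably even and slices near the orbits are clean.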